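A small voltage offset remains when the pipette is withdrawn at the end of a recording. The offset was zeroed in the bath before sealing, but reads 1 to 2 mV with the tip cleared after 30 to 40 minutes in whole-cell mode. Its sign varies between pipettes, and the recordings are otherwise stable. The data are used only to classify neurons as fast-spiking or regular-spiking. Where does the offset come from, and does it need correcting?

A residual offset of 1 to 2 mV after 30 to 40 minutes is normal and needs no correction here. Classification rests on spike width, firing rate and adaptation, which a small voltage measurement error does not change.

The likeliest source is slow drift at the silver/silver chloride pipette wire or bath reference. Small changes in bath temperature or level, and residue in the tip, can also contribute. The varying sign fits ordinary drift rather than a systematic fault. The liquid junction potential, about 15 mV with potassium gluconate, is a separate, consistent error, so state whether it was corrected when reporting absolute voltages.

Log the final offset for each cell and carry on, using a preset limit such as 5 mV to flag recordings. Only if offsets begin to approach that limit is further work worthwhile:

1. Rechloride the pipette wire in bleach for 15 to 30 minutes and rinse well. Fire-polishing the back ends of the capillaries keeps them from scraping the coating.
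2. Clean or replace the bath reference and keep it fully submerged.
3. Watch an open pipette in the bath for 30 minutes at zero current to confirm that the drift has settled.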